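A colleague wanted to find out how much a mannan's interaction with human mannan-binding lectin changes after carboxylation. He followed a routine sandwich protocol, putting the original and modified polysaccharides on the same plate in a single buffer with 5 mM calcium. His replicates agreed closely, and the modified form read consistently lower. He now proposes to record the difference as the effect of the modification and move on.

Most people would first check that calcium outnumbers the carboxylates, find an enormous excess, and accept the result. That arithmetic misleads, because the modified polymer can still underperform at 5 mM and regain part of its signal at 30 mM or higher. He should run both dilution series entirely in 5, 30 and 100 mM calcium. In each, he should determine how many times more modified polymer gives the same blank-corrected response below saturation. He should record every ratio, extending the range until they settle. The settled value is the shortfall that calcium cannot repair.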